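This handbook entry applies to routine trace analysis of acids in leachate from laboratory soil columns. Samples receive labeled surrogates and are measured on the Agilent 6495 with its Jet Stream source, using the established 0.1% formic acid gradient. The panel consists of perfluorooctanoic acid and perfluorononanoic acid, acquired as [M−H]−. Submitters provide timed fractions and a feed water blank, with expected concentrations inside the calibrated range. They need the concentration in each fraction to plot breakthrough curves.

1. Read the analyte list, then prepare the established formic acid eluents. The additive becomes a major concern when sartans are measured as [M+H]+, because 1 mM ammonium fluoride can raise most of their signals around tenfold on this source. This panel contains only perfluorinated acids in negative mode, whose responses differ by well under twofold between the additives. That does not justify changing a method that already covers the required range.

2. Collect and handle fractions in polypropylene, and avoid fluoropolymer cap liners. Laboratory materials can contribute the same acids that you are measuring.

3. Add the surrogates before cleanup, and carry the feed water blank through every step. The surrogates correct for losses, while the blank reveals background that could resemble early breakthrough.

4. Load at neutral pH onto a conditioned mixed-mode weak anion exchanger, wash with methanol, and elute with ammoniated methanol. The wash removes neutrals and bases, and the ammonia releases the acids by neutralizing the sorbent. Bring the extracts to a known volume in the calibrant solvent.

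5. Equilibrate the column and inject a solvent blank followed by the calibrants. Confirm linearity and retention times, since saturation or a clipped peak would flatten the curve.

6. Verify a signal-to-noise ratio of at least 10 for the weaker transition at the reporting limit. This ensures that the earliest reported fractions can be identified as well as quantified.

7. Spike one early and one late extract, because dissolved soil material changes during leaching. Calculate 100 × (spiked extract area − unspiked extract area) / solvent standard area. Aim for 80–120%, and consider dilution or further cleanup outside that range.

8. Run the fractions with regular blanks and check standards to catch carryover and drift. Quantify against the surrogates, and report each concentration with its collection time.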